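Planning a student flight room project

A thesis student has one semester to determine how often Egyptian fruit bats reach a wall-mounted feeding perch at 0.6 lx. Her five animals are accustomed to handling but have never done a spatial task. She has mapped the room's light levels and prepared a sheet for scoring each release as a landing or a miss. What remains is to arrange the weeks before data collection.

Her calendar needs two training blocks, the first of them lit. Spending both at 0.6 lx could leave her with nothing to test, because these bats may not learn an unfamiliar perch in gloom, even though they can return to a known one. Seeing the room probably builds the memory they later use.

The first block runs at around 28 lx. With the perch fixed and its position marked, bats explore until they feed, while inaccessible food elsewhere controls for odor. Releases then come from assorted locations, with three minutes' rest following landings. A bat advances after two straight days at 80% success or better.

The second block repeats those releases at 0.6 lx with the same layout and pass mark. Circling before landing is acceptable, although direct landings are noted separately. Data collection begins for each animal only when it passes again.

Little evidence exists on timing, particularly at this exact brightness. She should reserve spare days and use her first bat's progress to revise the calendar.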